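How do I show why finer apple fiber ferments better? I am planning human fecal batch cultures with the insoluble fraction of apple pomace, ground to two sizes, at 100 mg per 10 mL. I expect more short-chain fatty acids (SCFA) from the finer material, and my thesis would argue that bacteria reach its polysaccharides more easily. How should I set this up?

SCFA totals reflect feeding plus anything else particles do, so two grinds alone cannot isolate access. Glass beads modestly raise SCFA in 24-hour fecal cultures in minimal medium with 5% glucose, and finer beads add more. Findings differ across labs, so check yours.

Using the same donors, run size-matched fine and coarse beads at 100 mg and 2.5 g per culture, alongside bead-free controls, all with equal glucose. Compare SCFA within donors. If fine beads win at matched mass, present access as possibly only part of the explanation.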